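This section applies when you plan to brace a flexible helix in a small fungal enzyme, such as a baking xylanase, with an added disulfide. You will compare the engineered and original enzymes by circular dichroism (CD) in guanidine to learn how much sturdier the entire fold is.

1. Measure core amide exchange by NMR too. In diselenide-anchored insulin glargine, two-state CD fits greatly overpredict added core protection. That is untested for your enzyme, so check.
2. Match buffer, pH and temperature throughout, and minimize oligomers, because each can shift the results.
3. Calculate RT ln(original rate/engineered rate) for the slowest amides, which puts exchange on the same scale as the CD gain.
4. Retain the CD gain if they agree within error. If exchange falls far below it, either could be misleading, so record both without calling either global.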